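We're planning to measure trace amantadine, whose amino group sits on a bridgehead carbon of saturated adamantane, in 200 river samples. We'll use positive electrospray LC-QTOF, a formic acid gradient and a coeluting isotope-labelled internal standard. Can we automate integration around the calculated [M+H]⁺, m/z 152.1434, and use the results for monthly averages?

Best answer: Seasonal changes in matrix suppression are the usual worry, but your labelled standard compensates for them.

A single calculated mass also assumes that the instrument doesn't transform the compound while detecting it. Some amines break that assumption. 2-Methylindolin-1-amine can turn up mostly at 147.0917 rather than 149.1073, probably by oxidation, so it can be missed or, without retention times, confused with its aminoindole degradant.

For that to happen, there must be an easy way to lose two hydrogens. An indoline can do so by becoming an aromatic indole. Your saturated cage can't aromatise, and the carbon bearing the nitrogen has no hydrogen to give up in forming an imine.

Go ahead and automate on 152.1434, with your normal calibration, and average the resulting concentrations.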